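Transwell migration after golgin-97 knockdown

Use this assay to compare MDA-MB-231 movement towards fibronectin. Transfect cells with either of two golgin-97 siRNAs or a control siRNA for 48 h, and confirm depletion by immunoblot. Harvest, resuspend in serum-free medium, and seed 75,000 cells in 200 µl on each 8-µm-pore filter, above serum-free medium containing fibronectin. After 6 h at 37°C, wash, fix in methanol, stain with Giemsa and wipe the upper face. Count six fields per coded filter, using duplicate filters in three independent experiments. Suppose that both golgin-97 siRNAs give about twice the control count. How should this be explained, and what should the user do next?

The important detail is that cells are counted and seeded after the 48 h knockdown, then spend only 6 h on the filter. Differences in growth or survival can masquerade as migration, but equal seeding resets any difference in number that arose during transfection. MDA-MB-231 cells take roughly a day or more to double, so even full-speed growth against completely arrested controls would add only about 20%, and less without serum. For death to explain the result, about half the control cells would have to be lost while knockdown cells were spared, which is implausible for this robust line in so short an assay.

Interpret the doubled count as increased migration towards fibronectin, indicating that golgin-97 normally restrains this behaviour. Agreement between two siRNAs makes an off-target effect unlikely. Average the duplicate filters, and report the fold change across the three independent experiments alongside the depletion blot. Next, re-express siRNA-resistant golgin-97, which should return migration towards control levels, and use Matrigel-coated filters to ask whether invasion also increases.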